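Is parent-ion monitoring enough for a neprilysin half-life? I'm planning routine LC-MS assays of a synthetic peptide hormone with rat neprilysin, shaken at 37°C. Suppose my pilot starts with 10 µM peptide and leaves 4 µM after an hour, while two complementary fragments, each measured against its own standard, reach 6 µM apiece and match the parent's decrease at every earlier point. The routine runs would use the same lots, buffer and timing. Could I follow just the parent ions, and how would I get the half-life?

Yes. With those numbers, following the parent is the right approach.

Parent-only monitoring misleads when a peptide oxidizes without being cut. Each oxygen adds 16 Da, taking full-length material out of the monitored window. Human Elabela-32 does this with rat neprilysin, and nearly half can be oxidized in two hours with no detectable cleavage. In that situation, you have to add the oxidized and unmodified forms to measure what remains uncut.

The deciding fact in your case is the mass balance. One cut makes one molecule of each fragment, so 6 µM of each accounts for all 6 µM of missing parent. The balance also holds at earlier times, leaving no unexplained loss to assign to oxidation. You can proceed in the ordinary way:

1. Set windows for the unmodified parent and an internal standard, and work within the linear response range.
2. Start replicate reactions under the pilot conditions and take a time-zero aliquot immediately.
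3. Sample across the hour, for example at 10, 20, 30, 45 and 60 minutes. Quench each aliquot identically and add the same amount of internal standard.
4. Divide the parent area by the standard area to obtain R. The fraction remaining is R(t)/R(0).
5. Plot the natural logarithm of that fraction against time. If the plot is straight, its slope is −k.
6. Calculate the half-life as 0.693/k. For your supposed 40% remaining at 60 minutes, first-order decay gives k of about 0.015 per minute and a half-life of about 45 minutes.
7. State the enzyme concentration, starting peptide concentration, buffer and temperature with the result, since the half-life depends on them.

You don't need extra oxidation channels or an oxidation correction for this assay. Monitor the parent ions and report the fitted value as a proteolytic half-life.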